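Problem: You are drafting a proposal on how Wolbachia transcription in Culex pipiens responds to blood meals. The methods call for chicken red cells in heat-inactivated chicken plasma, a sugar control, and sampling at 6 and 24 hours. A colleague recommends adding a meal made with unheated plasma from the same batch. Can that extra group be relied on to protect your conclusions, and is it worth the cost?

Expression measured after a heated meal reflects the plasma's treatment as well as the feeding. In Aedes albopictus given human plasma, heating changes hundreds of host genes at six hours and abolishes the rise in Wolbachia transcripts. Without an unheated group, a responsive symbiont can appear indifferent to blood.

Culex, chicken plasma and the 24-hour sample may or may not follow that pattern. The extra group is dependable either way, since matched meals test heating directly, whatever its mechanism.

Split one plasma batch and heat half at 56°C for 30 minutes. Combine 500 μL of each half with 500 μL of the same washed cells. Feed both meals and sugar to one cohort, and collect about four pools of five abdomens per diet at each time. Measure groEL against a host reference by RT-qPCR and compare the meals directly. Add DNA qPCR for any aim about bacterial numbers.

Budget for all three diets, with the meals reported separately, and drop the unheated one from later work only if the confidence intervals exclude a meaningful difference at both times.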